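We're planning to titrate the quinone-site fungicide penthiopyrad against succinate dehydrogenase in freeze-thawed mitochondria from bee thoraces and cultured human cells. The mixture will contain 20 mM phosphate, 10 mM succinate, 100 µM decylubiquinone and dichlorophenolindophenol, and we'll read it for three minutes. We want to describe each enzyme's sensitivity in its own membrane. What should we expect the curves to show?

Your recipe supplies a generous amount of something that uses the very site you hope to block. Whenever two substances depend on one scarce partner, the abundant one gains at the other's expense. Synthetic chemists see this when a base, added to help make a guanidine, reacts with the key intermediate and deprives the intended amine of it.

In your cuvettes, decylubiquinone will keep some penthiopyrad off the enzyme. Expect curves that may look perfectly tidy but sit too far to the right. For simple competition, IC50 = Ki × (1 + [Q]/Km), where [Q] is the quinone concentration. I can't predict the size of your shift, and because Km may differ between bees and humans, even their order could mislead.

Drop the added quinone and the dye, and let endogenous quinone carry electrons from succinate to cytochrome c. Dilute both preparations to similar uninhibited succinate dehydrogenase activity. Use 0.5 mM cyanide, 3 µM rotenone and 50 µM oxidized cytochrome c, without antimycin, and record at 550 nm. Then check complex III by replacing succinate with 20 mM glycerol-3-phosphate. The IC50 is usually over tenfold higher on that route, but confirm the gap in both species before naming the target.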